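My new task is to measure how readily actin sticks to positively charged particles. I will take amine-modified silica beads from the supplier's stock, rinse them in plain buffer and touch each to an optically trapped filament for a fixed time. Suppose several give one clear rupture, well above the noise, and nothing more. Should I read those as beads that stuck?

I should count them as beads that stuck. I would hesitate if these were blocked beads incubated with an actin-binding fusion protein, because those can bind once even without the coupling ligand and be mistaken for carrying an anchored molecule. Mine get only a buffer rinse, so there is no fusion protein whose attachment is in doubt. Adhesion to the surface is the very thing I'm measuring, and demanding repeats would discard it. I'll report all binders over beads tested, with the contact time and a confidence interval.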